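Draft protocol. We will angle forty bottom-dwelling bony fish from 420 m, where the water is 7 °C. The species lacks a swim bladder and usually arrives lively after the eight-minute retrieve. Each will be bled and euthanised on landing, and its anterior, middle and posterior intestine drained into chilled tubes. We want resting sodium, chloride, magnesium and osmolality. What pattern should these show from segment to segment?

Comments. The draft starts its clock at landing, although the specimen has already been pulled a long way through a foreign fluid. Whatever enters during that passage will be measured as though it belonged there, however promptly the tubes are filled.

Seawater has more sodium chloride and less magnesium than intestinal fluid, and the retrieve probably forces some into the front of the gut. Lacking a swim bladder is no protection. Expect salty, magnesium-poor anterior fluid, perhaps 100 mOsm/kg above plasma, with less disturbance further back. This resembles steady absorption, yet resting fish may have no sodium or chloride gradient at all. I suggest these changes.

1. Move thirty fish directly into aerated seawater at 7 °C. Sample ten on deck as a capture-affected comparison.
2. Sample the held fish in batches between nine days and seven weeks, checking for a plateau, since the shortest adequate recovery is unknown.
3. Leave each batch unfed and undisturbed for at least four days first.
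4. Process blood and segments identically in both groups, recording gut contents and removing solids.
5. Compare each fish's gut osmolality with its plasma, which it should nearly equal at rest.
6. Report resting estimates from the recovered fish, noting that they were held at surface pressure.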